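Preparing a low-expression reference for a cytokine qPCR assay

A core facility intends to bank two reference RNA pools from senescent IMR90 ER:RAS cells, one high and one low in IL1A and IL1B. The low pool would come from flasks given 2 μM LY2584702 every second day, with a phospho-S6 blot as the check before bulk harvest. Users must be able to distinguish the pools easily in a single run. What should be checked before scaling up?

**Likely problem.** The low pool can pass the blot and still contain nearly as much cytokine mRNA as the high pool. This treatment suppresses S6 Ser240/244 phosphorylation in these cells but trims IL1A and IL1B only slightly. The blot can also reject useful material, since silencing S6K1 or S6K2 alone reduces cytokine induction with hardly any change in phospho-S6. Silencing both lowers phospho-S6 and reduces cytokines more than silencing either.

**Test at small scale.**

1. Define the separation you need between pools in normalized qPCR cycles. At full amplification efficiency, one cycle is a twofold difference.
2. Prepare replicate wells for vehicle, LY2584702, scrambled siRNA, combined S6K1/2 siRNA and 25 nM Torin1. Combined knockdown and Torin1 are the positive controls.
3. Keep induction, feeding and harvest dates identical.
4. Measure IL1A, IL1B and phospho-S6 from the same day's harvest. Express drug results relative to vehicle and knockdown results relative to scrambled siRNA.

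**If phospho-S6 is still present with the drug.** Check the stock, dilution and refresh schedule, then repeat. The blot remains a good test of whether the compound is working.

**If the positive controls do not lower cytokines.** Check RAS induction, knockdown efficiency, the Torin1 stock and the qPCR. Withhold judgment on LY2584702 until these work.

**If drug and knockdown both clearly lower cytokines.** Compare the drug's measured effect with your required separation, and scale up if it qualifies.

**If the drug clears phospho-S6 but lags behind knockdown.** This is the expected outcome. A PROTAC degrader is unproven as a remedy, so choose a treatment already shown to work in your wells. Use combined knockdown if the reference must reflect S6K loss. If any low-cytokine RNA will serve, Torin1 is also an option, although it acts through mTOR. Accept the bulk pool on its measured IL1A and IL1B levels.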